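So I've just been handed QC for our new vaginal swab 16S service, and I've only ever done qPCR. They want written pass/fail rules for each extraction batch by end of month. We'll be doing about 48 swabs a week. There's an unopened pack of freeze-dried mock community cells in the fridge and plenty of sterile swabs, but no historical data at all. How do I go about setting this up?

Write provisional rules now and tighten them after about 20 batches. In every batch, carry one mock and two sterile swab blanks through extraction and sequencing, and add a no-template control and ideally a mock DNA standard at PCR.

Rehydrate the mock as instructed and immediately freeze single-use aliquots at minus 80°C, at roughly a swab's bacterial load. For a baseline, extract three aliquots plus blanks on each of three days and sequence them. Book that run now, since turnaround is your main constraint.

As starting rules, pass a batch when the mock shows every expected genus, under 1% unexpected reads, and a Bray-Curtis dissimilarity (0 means identical, 1 means no overlap) below 0.15 from your baseline average. Use the label only to check for gross bias. Some cell mocks miss their label even with sound extraction, so if yours is far off while the DNA standard reads well, try another supplier's cells before changing the method. Blanks should be at least five cycles later than the weakest reported sample by 16S qPCR, with under 1% of the median sample's reads. Require about 5,000 filtered reads per swab, and check all these limits against your baseline.

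Write down the responses too. A weak swab is repeated alone. A failed control holds the batch while you repeat PCR, then re-extract if it fails again, so retain half of each swab eluate. Place blanks among the samples, where Lactobacillus or Gardnerella will flag cross-contamination, and chart the controls as you would Cq values.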